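Functions that sit close together in a molecule are hard to damage separately, and the one we aimed at tends to get the blame for everything.

Today's reading had a clear example. To find antibodies that recognise a bare patch on HIV's sugar-covered envelope, people restore the sugar at position 289 and look for lost neutralisation. That change also defeats antibodies to a neighbouring surface, inflating the response attributed to the patch. Separate mutations at each site sort them out.

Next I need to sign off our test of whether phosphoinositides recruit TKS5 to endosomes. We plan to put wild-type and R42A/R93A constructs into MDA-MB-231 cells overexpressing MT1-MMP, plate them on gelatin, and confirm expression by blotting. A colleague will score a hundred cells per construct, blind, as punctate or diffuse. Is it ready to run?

Here too, one borrowed variant carries the argument, and nothing checks what it ought to preserve, so a hidden second loss would swell the apparent effect of the first. Our double mutant corresponds to the restored sugar, and MT1-MMP association to the neighbouring surface. We'd see diffuse cells and a reassuring blot, and wrongly declare lipids indispensable.

The two arginines need separate constructs. R42A wipes out detectable lipid binding but leaves the association and most recruitment. R93A leaves most lipid binding but wipes out the other two. I'll add both, with lipid strips and MT1-MMP co-immunoprecipitation for each. Punctate-or-diffuse scoring could miss R42A's slight decrease, so I'll measure intensity in segmented endosomes at comparable expression. For an independent estimate of the lipid contribution, I'll image wild type while removing endosomal PI3P with 6 µM SAR405 for 15 minutes.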